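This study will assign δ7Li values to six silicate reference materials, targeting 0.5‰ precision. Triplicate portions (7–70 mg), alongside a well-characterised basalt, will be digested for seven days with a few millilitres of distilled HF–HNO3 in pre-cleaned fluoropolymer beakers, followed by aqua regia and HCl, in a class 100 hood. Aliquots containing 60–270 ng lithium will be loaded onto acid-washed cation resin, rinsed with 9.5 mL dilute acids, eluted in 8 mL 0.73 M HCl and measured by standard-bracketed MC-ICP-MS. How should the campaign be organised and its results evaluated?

Your procedure belongs to a family developed for silicate rocks, so the materials suit it. It relies on sample lithium overwhelming the blank, on complete dissolution, and on lithium eluting within the calibrated window.

Contamination deserves a calculation because the digestion is long and laboratory lithium can be isotopically unusual. For your smallest load of 60 ng, a contaminant differing by 50‰ would need to contribute about 0.6 ng to shift the result by 0.5‰. Distilled acids, cleaned fluoropolymer and washed resin should give roughly tens of picograms. Even 0.1 ng would shift it by under 0.1‰, so blanks are unlikely to limit you.

Recovery has more leverage, because lithium-7 elutes first and losing around a percent from either end of the peak can consume your error allowance. A basalt validates the window for similar compositions, but a lithium-poor, magnesium-rich rock loads more cations and could move the peak. Residual fluorides can also retain lithium, although your aqua regia and HCl steps are there to dissolve them. Nothing given suggests either failure, provided solutions are clear and loads stay well below resin capacity.

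I would run the campaign as planned, spreading the separate digestions across batches, each with the basalt and a full procedural blank. For each new matrix, check the fractions on either side of the lithium cut, aiming for less than roughly 0.2% outside it, and screen for sodium. Match sample and bracketing standard in concentration and acid strength. Accept batches when blanks are below about 0.1–0.2% of sample lithium and the basalt agrees with its accepted value, then report means relative to L-SVEC with two standard deviations across digestions. You should achieve about 0.5‰ without blank correction. Excess scatter confined to one material would point first to heterogeneity in the small portions.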